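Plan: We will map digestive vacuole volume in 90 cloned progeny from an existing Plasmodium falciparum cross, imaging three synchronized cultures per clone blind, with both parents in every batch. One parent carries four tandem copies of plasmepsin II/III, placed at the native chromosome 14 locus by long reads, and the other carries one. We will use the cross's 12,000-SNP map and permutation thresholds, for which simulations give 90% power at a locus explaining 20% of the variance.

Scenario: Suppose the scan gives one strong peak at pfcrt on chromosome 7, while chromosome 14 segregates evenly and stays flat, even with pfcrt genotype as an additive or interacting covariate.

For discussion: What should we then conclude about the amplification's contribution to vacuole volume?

A flat chromosome 14 tells us that inheriting that region from one parent or the other makes little detectable difference to vacuole volume. To turn that into a statement about plasmepsin dosage, we need the progeny with the amplified parent's SNPs to still carry the extra copies.

Several other explanations for a missed peak are already covered. The long reads put the copies at the native locus, so we are looking in the right place. Even segregation rules out a shortage of either haplotype, and 12,000 SNPs should track the region closely. Synchronization, blinding and parents in every batch make a staging or batch artifact unlikely. The covariate scans argue against masking by pfcrt, though 90 clones give us less power for interactions.

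However, our long reads describe only the parent. Tandem arrays can contract by unequal recombination during meiosis or asexual growth, leaving the flanking SNPs unchanged. Our progeny have been through a mosquito, cloning and expansion, and if the extra copies are costly without piperaquine, culture could have favored cells that lost them. Many clones we score as having four copies might then have one or two. That could flatten a real dosage effect while leaving both even segregation and the pfcrt peak intact. We cannot tell from the map how often this has happened, and it would take substantial loss to hide a large effect.

For now, we can be confident of a major locus at or near pfcrt, but should leave the amplification's contribution open. We should measure plasmepsin II/III copy number by digital PCR in the progeny and both parents, using material from the imaged cultures or the nearest passage, and test volume against measured copies with pfcrt in the model. If the copies were retained and the relationship stays flat, we can reasonably conclude that the amplification has no large effect in this cross under these conditions, while effects well below 20% of the variance remain possible. If they were widely lost, the scan never adequately tested it.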